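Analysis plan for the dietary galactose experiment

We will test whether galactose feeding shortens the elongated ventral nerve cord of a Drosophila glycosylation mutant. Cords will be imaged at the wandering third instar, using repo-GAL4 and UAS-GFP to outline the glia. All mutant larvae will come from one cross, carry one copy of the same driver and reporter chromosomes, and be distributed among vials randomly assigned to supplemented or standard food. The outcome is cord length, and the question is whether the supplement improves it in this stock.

The usual analysis compares treated with untreated mutants, which can mislead when only the treated animals carry a driver. The repo-GAL4 insertion disrupts a gene that glia need, so it can lengthen a mutant cord and conceal rescue. Here, however, both groups have the same genotype and differ only in their food. Any effect of the driver is already in the baseline, and no additional genotype is needed. We will therefore report mean length on standard food minus mean length on supplemented food, with a 95% confidence interval, treating the vial as the unit of replication.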